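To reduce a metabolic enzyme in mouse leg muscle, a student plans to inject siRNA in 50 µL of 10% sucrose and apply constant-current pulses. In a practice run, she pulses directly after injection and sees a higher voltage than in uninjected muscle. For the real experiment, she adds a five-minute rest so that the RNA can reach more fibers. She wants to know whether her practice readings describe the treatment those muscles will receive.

**1. Will the practice voltage still apply after the rest?**

No. It was high because sucrose had just lowered conductance, and V = I/G. Living muscle undoes about 40% of that change in a minute, even with a large injection. After five minutes, she should expect a field no stronger than in uninjected tissue, and perhaps a little weaker.

**2. What order of work should she adopt?**

She should measure baseline conductance, ready the electrodes and arm the pulser with about twice the baseline voltage in reach. Only then should she inject, pulsing immediately in the middle of the bolus with the same recorded timing for every mouse. Calculating G = I/V during the pulse lets her estimate the field gain as G_baseline/G_pulse.

**3. Can she predict how much knockdown the rest would cost?**

She cannot predict it precisely. Reporter expression from DNA can fall by around half with a minute's wait, but the evidence is narrow and silencing need not follow in proportion. She can find out by assigning separate muscles to waits of zero, one and five minutes and measuring both conductance and target mRNA.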